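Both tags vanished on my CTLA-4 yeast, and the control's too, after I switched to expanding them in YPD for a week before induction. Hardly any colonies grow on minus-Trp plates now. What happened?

Your yeast have almost certainly lost the plasmid. YPD supplies tryptophan, so nothing selects for the TRP1 vector, and plasmid-free cells can take over during a week of growth. That explains the missing tags, the failed control and the poor growth on minus-Trp plates.

1. Restart both strains from glycerol stocks made before the YPD expansion, or retransform. Streak on minus-Trp plates and allow two to three days at 30°C.
2. Grow a colony overnight in SD-CAA or minus-Trp glucose medium. Casamino acids are fine because acid hydrolysis destroys tryptophan, but avoid yeast extract and peptone.
3. Transfer actively growing cells to SG-CAA at an OD600 of 0.5 to 1, induce at 20°C for 24 to 48 hours, and stain both tags.

To confirm the diagnosis, plate equal dilutions of the old culture on YPD and minus-Trp, where you should see far fewer colonies. If a known good stock also fails on minus-Trp, remake the plates.

The few surviving colonies can probably rescue a single clone, provided you recheck the insert and display. If this was a library, return to the frozen stock, since the survivors will have lost much of its diversity. Keep future expansions selective, and freeze aliquots in 15% glycerol to avoid long passaging.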